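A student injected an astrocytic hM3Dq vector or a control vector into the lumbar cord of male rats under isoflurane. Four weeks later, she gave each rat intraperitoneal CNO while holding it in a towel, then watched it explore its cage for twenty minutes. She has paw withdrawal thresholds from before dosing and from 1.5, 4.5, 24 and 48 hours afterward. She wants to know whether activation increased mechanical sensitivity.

1. The rats were exploring just after receiving CNO. Why does that matter?

Touch and movement during early astrocyte activation appear to favor stronger nociceptive synapses. Anesthesia during those minutes can prevent later hypersensitivity, but these rats had normal input.

2. Does the surgical isoflurane complicate the reading?

It does not, because it ended four weeks before the receptor was activated.

3. How should she analyze the thresholds?

She should proceed as usual, calculating each rat's change from baseline and subtracting the mean control change from the mean hM3Dq change at each time. A reliably negative difference indicates hypersensitivity.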